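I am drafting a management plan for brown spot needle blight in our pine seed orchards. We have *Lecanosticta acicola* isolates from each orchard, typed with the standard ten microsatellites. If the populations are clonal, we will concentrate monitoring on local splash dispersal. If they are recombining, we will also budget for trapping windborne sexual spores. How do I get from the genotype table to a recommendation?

Reduce the panel to eight markers before letting it guide your budget. MD1 contains MD11, and MD6 overlaps MD10, so each pair is inherited together and can make a recombining population appear clonal. Retain the better-scoring marker from each pair and the remaining six. Rebuild the genotypes, clone-correct by orchard, and test the standardized index of association using poppr's `ia` with 999 permutations. Confirm the answer with the alternative pair members. Do not drop trapping over association seen only with all ten markers. Even persistent association may reflect mixed lineages.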